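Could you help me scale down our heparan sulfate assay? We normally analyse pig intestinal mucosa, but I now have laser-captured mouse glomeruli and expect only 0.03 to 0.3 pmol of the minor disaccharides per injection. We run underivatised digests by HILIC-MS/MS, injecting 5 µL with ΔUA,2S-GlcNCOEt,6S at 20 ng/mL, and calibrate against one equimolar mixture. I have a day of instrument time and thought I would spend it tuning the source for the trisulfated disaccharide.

Spend the morning on your internal standard. You inject about 0.17 pmol of it, more than some analytes, and it can produce background for the very similar ΔUA,2S-GlcNAc,6S. That disaccharide may fail well before the trisulfated one, and boosting ionisation could simply boost the background too. The effect is not well characterised across lots, so measure yours.

Begin with solvent, then several vials of internal standard alone, reading all eight analyte channels. Repeat at half and double the spike. A peak that grows in proportion comes from the standard.

Compare any such peak with authentic analyte. Matching retention and fragment ratios suggest an impurity, which higher resolution cannot remove, so use less standard or change lots. If it follows the internal standard's retention, adjust the isolation window, fragments or gradient.

Settle on the lowest spike that integrates precisely and match it in every vial. With R as summed analyte fragment area over internal standard area, calculate amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank), using the spiked blank. Keep the calibrant well above background and call the results semi-quantitative. If the blanks are clean, go ahead with tuning.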